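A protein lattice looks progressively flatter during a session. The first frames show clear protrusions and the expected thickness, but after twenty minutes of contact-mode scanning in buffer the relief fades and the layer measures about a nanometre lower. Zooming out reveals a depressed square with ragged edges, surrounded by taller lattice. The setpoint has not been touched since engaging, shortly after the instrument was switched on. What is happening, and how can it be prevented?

Your imaging force has almost certainly crept up, and the tip is compressing and wearing away the lattice. As the instrument and cantilever equilibrate, the free deflection drifts, so a fixed setpoint no longer means a fixed force. The square shows that scanning is responsible, and its ragged edges suggest some protein has been removed.

To confirm, withdraw and compare the free deflection with its starting value, or take a force curve. Then rescan the square at minimal force: recovered height means compression, while a lasting depression means damage.

For the next session:

1. Warm up the instrument for an hour, including 20 to 30 minutes with the laser on and the cantilever in room-temperature buffer.
2. Use a cantilever of 0.1 N/m or softer and aim for about 100 pN. At that stiffness, just 10 nm of drift adds 1 nN.
3. Every frame or two, lower the setpoint until the tip almost loses contact, then raise it slightly.
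4. Keep the gains just below ringing, and zoom out occasionally to check for a square.

If damage persists at a verified low force, replace the tip, which may be sticky, and try 150 to 300 mM KCl if your lattice tolerates it. Failing that, use tapping mode at about 1 nm amplitude to reduce lateral drag.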